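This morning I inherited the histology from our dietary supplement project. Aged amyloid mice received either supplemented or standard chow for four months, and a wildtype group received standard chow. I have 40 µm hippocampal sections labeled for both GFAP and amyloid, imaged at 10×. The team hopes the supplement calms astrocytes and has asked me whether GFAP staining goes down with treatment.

These images arise from two populations of astrocytes. Those beside plaques become rich in GFAP and merge into large patches, while those farther away may lose GFAP and slip under the threshold. Overall coverage sums the two. Untreated amyloid mice could therefore fall below wildtype, and a decrease with the supplement could reflect fading background cells while the patches persist. I need to follow the patches separately.

1. I'll select seven or eight matched sections per mouse and trace the full hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare.
2. I'll apply a single threshold to the calibrated 8-bit images and measure positive area within each tracing.
3. On pilot images, I'll see whether a 1400 µm² minimum discards most individual astrocytes while sparing visible patches. I'll finalize it before looking at group differences.
4. I'll pass the masks from step 2 through Analyze Particles with that minimum, no upper limit, any circularity and Show set to Masks, using neither watershed nor hole filling. Then I'll measure what remains in the same tracings.
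5. Per mouse and region, I'll compute total coverage as 100 × Σ positive area / Σ region area, and clustered coverage as 100 × Σ remaining area / Σ region area.
6. I'll compare groups on both in every subregion, handling litter and multiple comparisons, and report both even if they conflict.

The amyloid label will show whether the patches sit on plaques. If the diet alters plaque burden, I'll also examine clustered coverage divided by plaque load in the amyloid groups, bearing in mind that the denominator alone can shift it.

Support for a falling total is thin, and other labs mostly see increases. I won't assume either outcome. I'll view the masks over the raw images, revisit the settings if big wildtype networks survive, and make sure small adjustments leave my conclusion intact.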